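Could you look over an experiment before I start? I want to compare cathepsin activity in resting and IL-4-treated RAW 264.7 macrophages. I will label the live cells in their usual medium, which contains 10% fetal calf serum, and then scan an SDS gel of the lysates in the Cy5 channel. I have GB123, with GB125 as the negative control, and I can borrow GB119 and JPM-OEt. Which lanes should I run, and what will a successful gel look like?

A successful gel will probably have a bright band in your negative control. GB123 and GB125 both label serum albumin, near 66 kDa, independently of the warhead, and SDS-PAGE does not remove the signal. Demanding an empty GB125 lane would make you discard a good experiment. Quenched GB119 should give only a weak band there.

For each macrophage condition, give the cells one hour with either 50 µM JPM-OEt or 0.1% DMSO, followed by four hours with 1 µM probe. Run all three probes both ways, add a lane without probe, and image the full length of the gel.

Look for cathepsins B and L around 24–35 kDa. Accept a band only when it fades with inhibitor and is missing with GB125. Compare those bands one by one between resting and treated cells, since whole-lane values include albumin. GB119 is cleaner, but it could hide a change in cathepsin B.

Support for this pattern is limited, so let your own GB125 lanes show how much albumin carries over.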